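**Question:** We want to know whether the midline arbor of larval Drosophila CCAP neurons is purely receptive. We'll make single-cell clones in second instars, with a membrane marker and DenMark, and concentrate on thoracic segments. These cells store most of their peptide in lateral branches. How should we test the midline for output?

**Best answer:** You're trying to establish the absence of something that takes more than one form, and a narrow test returns negatives for every form outside its reach. A short PCR target, for example, misses papillomavirus integration whenever the viral genome breaks somewhere else.

Here the narrow test would be syt::GFP, which in these cells probably accompanies mainly dense-core peptide vesicles. A peptide-poor arbor with clear-vesicle synapses would look purely receptive, and bright lateral puncta wouldn't validate that reading.

Run nsyb::GFP as well as syt::GFP, with peptide immunostaining. Midline nsyb::GFP and DenMark without peptide point to mixed input and output, even with no syt::GFP. Confirm by immunogold electron microscopy on serial sections. Typical T-bars can be rare, so look for clustered clear vesicles or a dense bar across from a postsynaptic thickening.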